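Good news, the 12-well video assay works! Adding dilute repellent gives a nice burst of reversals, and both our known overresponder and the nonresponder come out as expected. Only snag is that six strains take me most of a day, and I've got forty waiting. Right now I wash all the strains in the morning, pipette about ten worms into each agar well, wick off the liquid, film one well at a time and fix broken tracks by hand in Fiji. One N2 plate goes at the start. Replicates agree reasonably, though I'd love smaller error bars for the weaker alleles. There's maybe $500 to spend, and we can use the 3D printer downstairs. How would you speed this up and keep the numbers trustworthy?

I'd film all twelve wells at once and stop repairing tracks, since serial filming and hand correction probably consume most of your day.

1. Print a rigid camera stand and plate holder. Budget about $300 for a 12 to 20 megapixel camera, lens and diffuse LED backlight. Aim for at least 30 pixels per worm length, and film half the plate if necessary.
2. Score the fraction reversing in a fixed window, say ten seconds, against an equal baseline. Short track fragments then suffice. Try Tierpsy or wrMTrck on your corrected videos first.
3. Dose with a multichannel and printed guide, timing each well from its own addition.
4. Wash each batch just before use, with a fixed settling time. Morning washing confounds strain with hours off food, which changes avoidance.
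5. Put N2 on every plate, randomize positions, and run both reference mutants and buffer alone daily.

For weak alleles, start with six wells across three days, treating wells as replicates and day as a block. That's about eight plates daily for all forty strains. Retest borderline hits independently. If a poor responder lacks a signaling inhibitor such as an RGS protein, retest it beside N2 at 10, 30, 45 and 60 minutes off food, since some look defective early and hypersensitive later.

Before scaling up, check that the rig reproduces your three controls in center and corner wells. If tracking remains unreliable, blind manual counts from the short clips should still beat fixing tracks.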